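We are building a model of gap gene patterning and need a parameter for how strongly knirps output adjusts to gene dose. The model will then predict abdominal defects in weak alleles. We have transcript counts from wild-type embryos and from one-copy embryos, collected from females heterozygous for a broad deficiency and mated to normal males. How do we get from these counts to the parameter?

Let each copy normally yield a transcripts, so controls contain 2a. A lone copy that recovers a fraction c of the missing output yields a(1 + c). The ratio of means is therefore R = (1 + c)/2, giving c = 2R − 1.

This assumes equivalent eggs. A mother missing one copy of many genes may provision hers differently, multiplying even zygotic expression by an unknown factor m. Your counts then give:

R = m(1 + c)/2.

If c were one half and m were 4/3, R would equal 1, and the model would wrongly assume perfect buffering. Counting more embryos cannot separate m from c.

To eliminate m, cross deficiency males to females of the control mothers' genotype. Both means now share a maternal background, so use 2R − 1 from this cross as your parameter. Repeat your original direction alongside it, since the maternal ratio divided by the paternal ratio estimates m. Bootstrap embryos for intervals, and report both directions if they differ.

Evidence for this effect is narrow, and m could be above, below or equal to 1. Measure it for your own deficiency.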